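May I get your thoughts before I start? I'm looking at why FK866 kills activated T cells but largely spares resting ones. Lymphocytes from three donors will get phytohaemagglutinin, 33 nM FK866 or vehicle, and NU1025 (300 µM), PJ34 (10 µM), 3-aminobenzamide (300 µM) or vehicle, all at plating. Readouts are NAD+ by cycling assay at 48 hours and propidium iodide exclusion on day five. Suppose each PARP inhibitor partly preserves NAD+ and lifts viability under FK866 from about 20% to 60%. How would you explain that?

NAD+ in these cultures comes mainly from nicotinamide, which NAMPT converts to NMN before adenylylation. Redox reactions only interconvert NAD+ and NADH, whereas PARPs, CD38 and sirtuins cleave it and release nicotinamide. FK866 prevents that nicotinamide from being recycled, so the pool falls at a rate set by consumption and by dilution through growth. Activation increases both. Inhibiting PARPs closes one exit while leaving the others open, which predicts partial preservation.

One alternative is that inhibitors present from plating blunt activation, leaving cells in the resistant resting state. PARP activity does support T cell transcription, and 10 µM PJ34 can have off-target antiproliferative effects. However, if resting viability is roughly 85%, this alone would require about 60% of the otherwise susceptible cells to remain effectively resting with each compound. Some slowing is plausible, but such a strong block is unlikely across all three, particularly with 300 µM 3-aminobenzamide. CD25 staining and dye dilution in the inhibitor-only wells would check it.

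From the cells, NAD+ passes into an extract and then a cycling signal. Acid extraction destroys NADH, and NAD+ leaked from dead cells is discarded with the medium, so a higher reading could reflect more intact cells. Sampling at 48 hours should largely precede death, making this a small effect once values are normalized to cell number. Inhibitor carryover into the assay should be negligible after washing, and propidium iodide provides an independent endpoint.

The best explanation is that PARP activity is a substantial drain on NAD+ in activated T cells. With salvage blocked, that drain helps push NAD+ below the level needed to sustain ATP and survival, while resting cells consume it slowly enough to last. Three different inhibitors giving the same rescue support PARP as the relevant target. The incomplete rescue fits residual PARP activity, other NAD+ consumers and continued growth without resupply.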